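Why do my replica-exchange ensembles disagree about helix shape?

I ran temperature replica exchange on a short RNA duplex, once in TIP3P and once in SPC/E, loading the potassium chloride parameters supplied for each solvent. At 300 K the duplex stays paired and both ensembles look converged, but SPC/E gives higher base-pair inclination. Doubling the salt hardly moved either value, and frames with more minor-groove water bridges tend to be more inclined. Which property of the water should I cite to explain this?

Hold off on citing any, because the likeliest main cause is the potassium. Loading the supplied parameters gave you two different K⁺ models. The one paired with SPC/E makes more contacts with phosphates and the major groove, which plausibly lets the helix compact. Replica exchange samples each model more thoroughly, but it cannot separate two things that you changed together.

Your salt test does not clear the ions. Inclination plateaus once counterions offset roughly two-thirds of the RNA charge, yet the height of the plateau still depends on their parameters. The bridges might be a consequence of the shape, so they settle nothing.

Here is how to find out.

1. Exchange the ion files, so that each water is also run with the other's ions. This is the essential step. Treat the crossed systems purely as controls.
2. Keep box size, ion numbers, RNA force field and temperature ladder the same throughout.
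3. From each 300 K ensemble, take the mean inclination without the outermost two pairs at either end. Avoid end-to-end distance, which mostly picks up fraying. Estimate uncertainty from independent repeats.
4. Calculate d1, the inclination with SPC/E ions minus that with TIP3P ions, in SPC/E water. Calculate d2 the same way in TIP3P water. Ions account for (d1 + d2)/2, and water accounts for the remainder of your original gap. If d1 and d2 differ by more than noise, say that water and ions interact.
5. Assign cations to shells by their distance from the closest RNA atom, cutting at the troughs of that distribution, around 3.5 and 6.3 Å. Look for occupancy and inclination rising together with the SPC/E ions in both solvents.

I would expect ions to explain half or more, although few systems have been checked, which is another reason to run yours. Don't carry that expectation over to magnesium or folded RNA, or read the outcome as a ranking of realism.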